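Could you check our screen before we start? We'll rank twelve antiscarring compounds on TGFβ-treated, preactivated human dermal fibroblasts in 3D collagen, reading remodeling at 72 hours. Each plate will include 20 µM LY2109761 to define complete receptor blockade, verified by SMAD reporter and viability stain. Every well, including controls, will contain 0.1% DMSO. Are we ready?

Most people would ask about solvent effects, but your DMSO is low and matched throughout. I'm more interested in your letting one drug concentration stand for the absence of its target. Whatever else that drug does to the outcome becomes part of your standard. Yeast geneticists meet this with guanidine, whose usual dose inhibits the chaperone Hsp104 but also stalls growth at room temperature, possibly through sterol synthesis, making Hsp104 look essential.

Your reference would err the other way. Receptor blockade would seem nearly useless, and feeble candidates would look impressive beside it. Although LY2109761 suppresses remodeling in these cells near 2 µM, at 20 µM it drives remodeling through MEK–ERK, probably off target. It needs no TGFβ to do so, and neither verification will warn you.

Run a pilot plate first, measuring remodeling at threefold intervals from 0.25 to 20 µM, with inhibitor-only wells alongside. Take as your reference the lowest dose that shuts down SMAD and suppresses remodeling, with no rise in phospho-ERK or cell death.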